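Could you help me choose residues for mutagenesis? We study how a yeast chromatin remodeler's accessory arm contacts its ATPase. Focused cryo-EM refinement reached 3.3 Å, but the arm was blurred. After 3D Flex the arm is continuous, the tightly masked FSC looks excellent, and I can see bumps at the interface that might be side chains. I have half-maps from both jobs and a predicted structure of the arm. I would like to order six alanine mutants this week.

Your choice depends on whether those bumps are signal. 3D Flex reconstructs both halves through one deformation model, so they can agree on noise. When that noise is mostly in the solvent, a tight mask cuts away the warning. Noise substitution will not settle this, because it corrects for correlation caused by masking.

1. Take unfiltered half-maps from both jobs, confirming that the focused refinement used the same particles in independent halves. Calculate each FSC with no mask, then with one common tight mask.

2. Follow the unmasked curves out to Nyquist. This is the deciding step. They should drop earlier than the masked curves and remain near zero. If only the flexible curve shows a late plateau, bump or rise, suspect overfitting and note where it starts. If both do, look for a common cause, such as duplicate particles.

3. Compare density and local resolution between the maps, treating the ATPase and arm separately.

4. With a clean curve and better density, refine against the flexible map to its local resolution. This does not exclude all bias, so inspect each candidate residue.

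5. With a suspect curve, disregard features at or finer than the onset. If the arm is resolved at a clearly coarser scale, low-pass filter the flexible map to that resolution or slightly coarser. Fit your prediction with distance restraints, leaving side chains uninterpreted. Then refine the entire remodeler against the focused map, keeping reference restraints.

6. Confirm that the arm's helices occupy the filtered density, and calculate the model-map FSC against the focused map. Report masked and unmasked curves and the map behind each region.

If you end up at step 5, the arm's placement identifies a likely contact surface, but no specific side-chain pairs. Spread your six mutations over conserved, exposed positions on that surface, and treat them as tests of the placement.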